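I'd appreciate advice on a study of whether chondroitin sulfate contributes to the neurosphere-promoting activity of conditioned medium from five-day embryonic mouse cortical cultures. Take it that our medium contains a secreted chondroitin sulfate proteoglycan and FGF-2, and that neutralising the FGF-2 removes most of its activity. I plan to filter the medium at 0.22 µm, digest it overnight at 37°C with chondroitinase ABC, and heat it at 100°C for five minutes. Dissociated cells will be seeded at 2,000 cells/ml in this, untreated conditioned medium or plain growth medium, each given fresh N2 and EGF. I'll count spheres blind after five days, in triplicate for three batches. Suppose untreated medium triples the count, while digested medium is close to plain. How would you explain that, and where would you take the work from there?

Let's follow the medium through each step, remembering that most of its activity depends on FGF-2. The filter could adsorb some of this scarce, sticky protein, although a low-binding membrane should limit that, and filtering both arms equalises the loss. Chondroitinase cuts the sugar chains as intended, while its buffer and any contaminating protease are probably minor concerns beside the heating.

Now we reach the incubations. FGF-2 is unstable at 37°C, so we may lose a substantial fraction overnight. Five minutes at 100°C should then inactivate essentially all the rest. Binding to glycosaminoglycans offers some protection against warmth, but we can't expect it to withstand boiling. Fresh N2 and EGF don't replace FGF-2, and our untreated medium escapes both incubations. We would therefore expect counts close to plain medium even with no enzyme added.

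So the likeliest explanation is heat destruction of FGF-2, and the result leaves the role of chondroitin sulfate unresolved. We can check this with a mock digest that is incubated and boiled identically, which should also lose activity. Then we should drop the boiling, use a short digestion with protease-free enzyme, and confirm chain removal. We compare that with a matched mock digest, untreated medium, and plain medium with and without enzyme, since active chondroitinase could affect the cells themselves. If the mock stays active while the digest loses activity, we have evidence for a contribution from the chains, and can test whether they support FGF-2 by adding back defined FGF-2 with intact or digested proteoglycan.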